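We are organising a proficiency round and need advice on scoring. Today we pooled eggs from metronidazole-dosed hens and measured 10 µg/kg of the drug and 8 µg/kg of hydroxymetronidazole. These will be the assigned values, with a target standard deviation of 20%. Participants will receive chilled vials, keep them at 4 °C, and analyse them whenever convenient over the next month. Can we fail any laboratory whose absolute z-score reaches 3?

Change the storage instructions first, or you may fail laboratories for their choice of date. A month in the refrigerator can leave only about 40% of the drug and a quarter of the metabolite, here 4 and 2 µg/kg. With z = (result − assigned value)/target standard deviation, a perfectly accurate late participant would score around −3 and −3.75. Its freshly spiked controls would look normal.

1. Freeze the pool today at −20 °C in single-use vials. Both compounds should hold for a month, but freezing later saves only what remains.
2. Ship the vials frozen, and require storage at −20 °C until extraction within that month.
3. Assay replicate vials against fresh standards early in the round and at its close. Divide by today's values to check retention, since stability evidence is sparse and your pool may behave differently.
4. Have participants report storage times and temperatures.

Apply your scoring rule once the material proves uniform and stable. Replace any vial left refrigerated, because the approximate losses are too uncertain for adjusting anyone's result.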